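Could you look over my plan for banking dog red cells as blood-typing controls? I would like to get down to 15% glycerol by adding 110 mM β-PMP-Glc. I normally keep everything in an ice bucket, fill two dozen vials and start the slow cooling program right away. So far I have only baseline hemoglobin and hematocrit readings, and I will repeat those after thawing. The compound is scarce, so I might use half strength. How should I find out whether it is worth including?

Hemoglobin in a thawed supernatant comes from cells that burst, whether ice or the additive injured them. Your ice bucket could make the additive a source of injury. One unproven explanation is that the glucoside needs warmth and time to enter or interact with the membrane, and otherwise adds osmotic stress from outside.

As a rough guide, expect 5–10 minutes at room temperature to add 10–20 points of integrity, and cold or immediate freezing to subtract that much. The evidence is slim and may not carry over to dogs, so establish your own window.

1. Begin with ten minutes on the bench after mixing. Stagger the vials so the first does not wait longer than the last. Around that, test 0, 5, 10 and 30 minutes on the bench and on ice, pairing each with glycerol alone. Those controls also cover species differences in glycerol uptake.
2. Do not count on half strength for half the benefit, because 55 mM can be worse than leaving it out. Try doses on both sides of 110 mM, and save material by using 300 µL samples.
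3. Trigger ice at −5°C, wait five minutes, and cool at 1°C/min to −40°C before moving to −80°C. An earlier move flatters the controls by freezing them faster. Thaw a few spare vials just before the move to see how much damage is already done.
4. Thaw at 37°C. Your percentage of intact cells is 100 × [1 − (1 − hematocrit) × supernatant Hb / total Hb], entering hematocrit as a fraction.
5. Measure methemoglobin too, as an unbroken cell can still be badly oxidized.

Keep the additive only if it beats its matched control after thawing. Exposure that looks harmless in unfrozen cells can still reduce freezing survival. Recheck the timing at your final vial volume, and confirm that washed cells still type correctly.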